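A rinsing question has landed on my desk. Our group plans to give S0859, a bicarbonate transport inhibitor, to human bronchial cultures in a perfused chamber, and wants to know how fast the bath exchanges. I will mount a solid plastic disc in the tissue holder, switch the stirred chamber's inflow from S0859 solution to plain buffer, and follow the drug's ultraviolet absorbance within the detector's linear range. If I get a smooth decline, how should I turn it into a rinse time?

Seeing S0859 next to an exponential fit makes me think of its effect on human bronchial cultures. There it briefly raises short-circuit current, the electrical measure of net ion transport, before reducing it. A fit begun at addition lumps those opposing responses together.

That rise is a response of living epithelium, though, and my holder will contain a piece of plastic. I will be measuring how much drug remains in the bath, so I have no cellular response to wait out or subtract.

The usual dilution model is what I need. I'll zero the detector on buffer and fit the signal to S(t) = S∞ + A·exp(−t/τ), starting when fresh buffer reaches the chamber. Here S∞ is the final absorbance, A is the size of the fall and τ is the exchange time constant. About 5% of the dissolved drug remains after three time constants, and less than 1% after five. I'll set the rinse to five time constants plus the tubing delay.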